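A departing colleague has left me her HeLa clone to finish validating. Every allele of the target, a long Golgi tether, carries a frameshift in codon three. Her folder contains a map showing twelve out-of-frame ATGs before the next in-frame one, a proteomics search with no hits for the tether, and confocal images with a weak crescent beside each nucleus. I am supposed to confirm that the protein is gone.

Could that crescent be the tether? Neither twelve ATGs nor an empty search excludes it. Frameshifts this early can leave anything up to about a tenth of normal protein, although the evidence is narrow and this gene could fall outside that range.

What I lack is cells without the message. I will remove the whole gene separately, verify the locus and missing RNA, and stain those cells (N) beside her clone (M) and the parent (W). Unsaturated means give the surviving fraction, (M − N)/(W − N). Only if M repeatedly matches N will I call the crescent background.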